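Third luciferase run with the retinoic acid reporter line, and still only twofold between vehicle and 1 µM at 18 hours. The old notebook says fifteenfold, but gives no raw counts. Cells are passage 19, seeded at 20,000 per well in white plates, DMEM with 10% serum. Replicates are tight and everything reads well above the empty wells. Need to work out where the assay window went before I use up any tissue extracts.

My best bet is that retinoids in the 10% serum are raising the vehicle signal and squeezing the window. Reading well above empty wells doesn't distinguish a high baseline from weak induction. Next most likely is degraded retinoic acid, followed by reporter drift at passage 19.

One plate should separate these. I'll compare regular and charcoal-stripped serum, switching 24 hours before dosing, and run old and fresh retinoic acid from 0.1 nM to 1 µM in each. I'll keep the seeding and 18 hour read unchanged, with DMSO at 0.1% throughout. The fresh stock gets made under dim light and stored in single-use aliquots at minus 80 °C.

If stripped serum lowers the vehicle counts while the top holds, it's the serum. Vehicle wells with 1 µM of the RAR inverse agonist BMS493 would confirm that the baseline depends on the receptor. If fresh compound raises the top or shifts the curve left, it's the stock.

If neither helps, I'll move to an early passage under the appropriate selection, so I should thaw one now. It's also worth checking which serum the old notebook used.

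The extracts stay frozen until I get roughly tenfold twice. Then I'll include a standard curve on every plate and a spiked extract to catch suppression, and record the raw counts.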